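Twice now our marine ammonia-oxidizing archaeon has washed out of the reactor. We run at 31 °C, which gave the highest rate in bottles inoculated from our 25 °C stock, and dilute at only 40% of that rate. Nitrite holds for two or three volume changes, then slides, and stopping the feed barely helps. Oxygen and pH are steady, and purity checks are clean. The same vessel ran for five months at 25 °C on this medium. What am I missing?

You're probably running above the temperature the strain can sustain. The bottles measured a few doublings by cells grown at 25 °C, and that short-term optimum can lie above the long-term limit, possibly because heat damage builds up over generations. Two or three volume changes is only three or four generations, which fits. So does the poor recovery with the feed off, since healthy cells that were merely being outrun would promptly use the leftover ammonium.

I'd restart from the 25 °C stock, at 25 °C and your old dilution rate, starting the feed once about two thirds of the ammonium is oxidized. Don't reuse the survivors.

Meanwhile, passage bottles at 25, 27, 29 and 31 °C through at least three or four transfers, since the rate can keep falling beyond the second. Use a fixed inoculum of 5 to 10%, always taken at the same nitrite concentration in late exponential phase. Compare the slopes of log nitrite against time, and the final nitrite, at each passage.

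- If 31 °C starts fastest and then fades while 25 °C holds, it's too warm. Choose the fastest temperature with a stable rate, back off a degree or two if the next one up fades, and recalculate your 40% from the sustained rate there. The best choice may be 25 °C itself.
- If the bottles hold at 31 °C, suspect the reactor's heating next. Log it with an independent probe, looking for overshoot or a hot wall, and use a water jacket if you find either.
- If the heating is sound, consider peroxide, to which many of these archaea are very sensitive in pure culture. Try 0.1 mM pyruvate or some catalase, with gentler sparging and the vessel darkened.

For a quicker clue, if you still have declining culture, filter some, top up the ammonium and inoculate it with healthy stock at 25 °C beside a fresh medium control. Normal growth argues against a persistent inhibitor from the vessel or tubing.

If you need more throughput, raise the temperature 1 °C at a time within the range that stayed stable in bottles, holding for at least five volume changes and keeping a backup bottle at 25 °C. Watch residual ammonium, which shows trouble more clearly than nitrite does. At the first sustained rise, stop the feed and cool to 25 °C together.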